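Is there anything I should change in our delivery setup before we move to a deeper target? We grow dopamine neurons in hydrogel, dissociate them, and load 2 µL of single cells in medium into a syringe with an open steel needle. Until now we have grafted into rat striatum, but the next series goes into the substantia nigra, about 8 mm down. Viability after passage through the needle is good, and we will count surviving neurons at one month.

Your usual injection is appropriate. Depth becomes a special concern when the needle holds a soft, preorganised graft, such as a gel column with cell bodies at one end and long axons running through it. Tissue entering the bore during descent can compress that arrangement, which is the reason for covering such needles with a sheath that tears open at the target.

You dissociate your neurons before loading, so there is no arrangement to preserve. A sheath would widen the track and injure more brain for no benefit.

Work out the new coordinates from an atlas and check that the needle is straight and long enough. Resuspend the cells gently just before loading, since they settle. Open the dura, lower the needle slowly, and inject at your established slow rate. Wait a few minutes to limit backflow, then withdraw gradually. Check the viability of leftover cells at the end of the session, confirm placement histologically in the first animals, and carry out your one-month counts as planned.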